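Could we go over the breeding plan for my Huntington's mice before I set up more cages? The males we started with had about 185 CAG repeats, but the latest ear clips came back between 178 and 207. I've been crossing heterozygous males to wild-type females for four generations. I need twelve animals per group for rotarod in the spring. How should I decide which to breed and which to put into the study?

Breed from the animals closest to 185, and fill the study from a narrow window with repeats matched across groups. Your spread is unsurprising, because long repeats are unstable and tend to expand through the father.

I'd choose three or four males at about 180 to 190 and mate them at two to four months, since older sires can pass on larger expansions. Keep using wild-type females of the same background, and don't breed from anything above about 195. If too few males qualify, heterozygous females generally transmit more stable repeats, provided they're fertile in your line. Balance maternal genotype across groups if you use them.

For the study, fix the window beforehand, say 178 to 195. Randomize within sex and litter, then check that group means are within two or three repeats. If you're short, widen the window evenly and include repeat length as a covariate. The animals near 207 are useful for pilots or antibody controls. Size weaning clips at one lab, with an original male's DNA alongside if available, because platforms can differ by several repeats.

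For two heterozygous groups of twelve, aim to enroll fourteen each. With half the pups carrying the allele and perhaps a quarter of those outside the window, you need about 75 pups, or twelve litters. Set up around fifteen females together to keep ages close. Halve that for one heterozygous group against wild-type littermates, and double it for a single-sex study.

Before pairing, count back from spring, allowing about a month for mating and gestation. If these are zQ175, heterozygotes have mild rotarod deficits that often don't appear until after six months, so new litters may be too young and twelve may be too few. In that case, reserve your breeders and enroll the suitable mice you already have, or test later. Run the rotarod blind and record body weight, since heavier mice fall sooner whatever their genotype.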